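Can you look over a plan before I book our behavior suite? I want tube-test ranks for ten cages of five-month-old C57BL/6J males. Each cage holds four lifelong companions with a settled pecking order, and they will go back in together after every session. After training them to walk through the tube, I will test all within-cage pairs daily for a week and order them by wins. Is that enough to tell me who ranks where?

Yes, the standard tube test suits these animals. The design that calls for extra care uses singly housed strangers whose only contact is in the tube. Their ranks are unstable over about a week and steadier after home-cage resident-intruder encounters, although that evidence is limited, differs from lab to lab and needs checking by anyone using that design.

Your males live together and already have a settled order. They interact every day, so the tube is measuring relationships that exist outside it. There is no reason to separate them or arrange territorial visits.

Train them as planned, run all six pairings in each cage, vary the running order and score the mouse that backs out as the loser. Rank by wins and confirm that the order agrees across successive sessions, as you would in any tube experiment, since not every cage of males has a stable hierarchy. Keep the housing as it is, book the suite and go ahead with the tube test alone.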